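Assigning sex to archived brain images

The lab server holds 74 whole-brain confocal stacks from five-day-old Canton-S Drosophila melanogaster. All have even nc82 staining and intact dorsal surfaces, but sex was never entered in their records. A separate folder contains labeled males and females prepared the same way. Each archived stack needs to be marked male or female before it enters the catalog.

These images arise when nc82 labels synaptic neuropil, revealing protocerebral regions that grow roughly 40% larger in males.

1. Study labeled brains at equal depths, because the enlargement shows without registration.
2. Examine the ring encircling the mushroom body peduncle, the arch above the central complex and their lateral junction first, because they separate the sexes better than glomeruli do.
3. Check the dorsal midline's pars intercerebralis region, which also enlarges. Score expanded brains as male.
4. Before cataloging, score unfamiliar labeled brains blind, to confirm the expected accuracy of nearly 100%.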